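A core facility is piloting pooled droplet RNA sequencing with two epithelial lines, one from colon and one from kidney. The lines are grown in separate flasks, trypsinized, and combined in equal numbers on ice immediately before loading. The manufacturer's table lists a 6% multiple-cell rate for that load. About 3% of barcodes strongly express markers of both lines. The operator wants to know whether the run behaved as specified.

Begin with the two routes by which cells come to share a barcode. They can enter a droplet together by chance, or they can arrive still joined to a former neighbor.

The second route matters in digested epithelial tissue, where it can bring estimated doublet rates to around 30% despite sorting. Loading tables omit it, so a tissue cluster combining neighboring cell types must be compared with a synthetic mixture of those types before being named.

These lines, however, grew in separate flasks. No colon cell ever shared a junction with a kidney cell, which leaves chance to account for mixed pairs.

Let d be the doublet rate, and let p and q be the proportions of the lines. A random pair is colon then kidney with probability p × q, and the reverse is equally likely. The expected mixed fraction is therefore 2 × p × q × d, or 2 × 0.5 × 0.5 × 0.06 = 3%.

That matches the run. The operator can use the manufacturer's rate, filter doublets routinely, and continue.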